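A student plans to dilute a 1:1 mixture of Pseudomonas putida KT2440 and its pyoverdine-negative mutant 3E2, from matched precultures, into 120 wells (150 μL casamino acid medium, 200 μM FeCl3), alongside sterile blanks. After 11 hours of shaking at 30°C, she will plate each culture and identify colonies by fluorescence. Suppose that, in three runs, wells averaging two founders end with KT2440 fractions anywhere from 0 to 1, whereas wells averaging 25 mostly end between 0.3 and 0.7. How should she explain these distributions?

She should explain them as the result of chance in founding and early growth, which matters more when there are fewer founders. Neither distribution requires a fitness difference.

With a Poisson average of two cells, about 14% of wells receive none, and just over half of the occupied wells receive only one strain, fixing their fractions at 0 or 1. In mixed wells, a founder that happens to divide early gains a large share. Once cells are numerous, differences in timing average out and that share is preserved.

With 25 founders, almost every well receives both strains. Sampling gives a standard deviation of about 0.10 around 0.5, and random division timing can raise it to roughly 0.14, putting most wells between 0.3 and 0.7.

Could the cost or sharing of pyoverdine contribute? That would require appreciable production, but 200 μM iron represses synthesis and lets both strains grow without it. A consistent advantage would also push wells towards one strain, whereas the larger inocula remain centred near one half.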